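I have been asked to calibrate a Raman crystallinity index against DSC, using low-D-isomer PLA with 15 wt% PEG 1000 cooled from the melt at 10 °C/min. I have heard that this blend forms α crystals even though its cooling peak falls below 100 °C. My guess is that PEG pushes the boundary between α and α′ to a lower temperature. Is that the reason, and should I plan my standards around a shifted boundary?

The blend does cool to α, but my explanation is only a candidate. Growth of α might instead begin at a higher temperature and carry on below 100 °C. I therefore have no new boundary to plan around.

What matters for the calibration is the divisor. The low peak and the exotherm before melting would normally send me to the smaller α′ enthalpy, making the cooled standards roughly 30% too crystalline in relative terms. Raman would inherit that error. The exotherm probably comes from a little α′ formed during reheating, so that scan needs its own assignment.

I will remove a specimen after cooling and record its room-temperature X-ray pattern, comparing the (110)/(200) and (203) positions with neat PLA crystallized at 85 °C (α′) and 140 °C (α). Given an α match, I will integrate from the melt to T (°C) against the extrapolated melt baseline and divide the heat per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g. Those cooling values will anchor my Raman calibration.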